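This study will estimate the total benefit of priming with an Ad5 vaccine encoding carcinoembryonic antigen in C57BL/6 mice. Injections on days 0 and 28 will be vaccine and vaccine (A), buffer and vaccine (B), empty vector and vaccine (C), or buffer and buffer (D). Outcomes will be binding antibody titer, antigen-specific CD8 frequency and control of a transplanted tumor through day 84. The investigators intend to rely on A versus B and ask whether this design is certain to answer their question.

**Rationale.** A versus B measures the total benefit whichever way the vector acts, because B omits the entire prime. The design does not guarantee that a benefit exists or that it will be estimated precisely. C cannot substitute for B: previous Ad5 exposure usually diminishes or eliminates murine antibody and CD8 responses to an Ad5-encoded antigen, so A versus C usually overestimates the total.

**Allocation.** Animals will be randomized, with group sizes chosen to detect the smallest worthwhile difference between A and B. All day 28 vaccinations will share one lot, dose and route.

**Measurements.** Antibodies and CD8 cells will be assayed on days 42 and 84. Protection will be expressed relative to D, with higher scores meaning better tumor control. Titers will be log-transformed.

**Primary analysis.** A−B will be reported with a 95% confidence interval for each outcome and time. It will be partitioned as A−B = (C−B) + (A−C), where the first term is the vector's effect and the second is the priming antigen's contribution.

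**Vector effect.** Because laboratories obtain different results, C−B will be estimated here for all three outcomes, each with its own interval. Tests will be two-sided, since increases also occur. Prior Ad5 raises early binding antibodies to Friend virus antigens in CB6F1 mice, through an unknown mechanism.

**Interpretation.** A negative C−B will mean that an empty-vector comparator overestimates the total benefit, and a positive value that it underestimates it. Bias will be called small only when the interval lies closely around zero and readings exceed the detection limit. That finding will apply solely to the outcome concerned. Wide intervals spanning zero will be reported as inconclusive.

**Decision.** The study will proceed with all four arms, and priming will be declared beneficial for an outcome when the interval for A−B lies above zero.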